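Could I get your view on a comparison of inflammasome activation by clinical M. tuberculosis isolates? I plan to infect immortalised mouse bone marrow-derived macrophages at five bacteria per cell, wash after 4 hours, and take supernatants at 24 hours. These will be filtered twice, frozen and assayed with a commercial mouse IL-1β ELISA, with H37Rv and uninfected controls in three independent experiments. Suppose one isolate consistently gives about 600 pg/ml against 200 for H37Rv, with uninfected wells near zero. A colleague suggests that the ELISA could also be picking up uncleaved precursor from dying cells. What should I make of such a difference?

Let's ask what the kit assumes. It is calibrated on soluble, mature IL-1β and relies on that form dominating the signal. Our supernatants could also contain precursor, because M. tuberculosis can rupture macrophages, and neither filtration nor uninfected controls would expose that.

How much would we need? These kits generally recognise precursor much less efficiently. At an illustrative 10% cross-reactivity, explaining the extra 400 pg/ml would take roughly 4 ng/ml of additional precursor. That implies substantial extra lysis with little accompanying cleavage. It is possible with a very cytotoxic isolate, but less likely at this dose and time, particularly as membrane damage itself tends to activate NLRP3. Filtering and freezing should cost each sample a similar fraction.

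We should therefore read this as roughly threefold greater IL-1β release, most likely predominantly mature cytokine, with precursor a minor contributor. That is consistent with greater inflammasome output, although stronger induction of precursor could feed the same processing machinery. A blot of concentrated supernatant for the 17 and 31 kDa forms, alongside LDH release and lysate precursor, would answer our colleague and show which step differs.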